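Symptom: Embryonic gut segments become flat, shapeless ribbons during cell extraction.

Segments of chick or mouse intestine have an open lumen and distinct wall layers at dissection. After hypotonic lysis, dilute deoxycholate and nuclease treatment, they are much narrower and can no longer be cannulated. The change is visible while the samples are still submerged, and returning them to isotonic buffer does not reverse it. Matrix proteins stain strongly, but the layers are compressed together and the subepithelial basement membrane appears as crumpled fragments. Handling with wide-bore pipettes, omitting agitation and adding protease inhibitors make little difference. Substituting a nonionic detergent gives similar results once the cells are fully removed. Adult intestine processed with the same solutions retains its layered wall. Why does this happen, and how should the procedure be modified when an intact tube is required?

The likeliest cause is that you are removing the tissue's main mechanical support. Embryonic gut wall is mostly cells, with sparse, lightly crosslinked collagen and a hydrated, hyaluronan-rich matrix. Once the cells go and the soluble matrix washes out, the wall collapses and the thin basement membrane crumples. Adult gut has a collagenous submucosa that stands alone. This explains why gentler handling and different detergents do not help.

Crosslink the matrix lightly while the cells still hold it in shape. The carbodiimide EDC joins carboxyl groups to amines and is thought to stay outside intact cells, so apply it before hypotonic lysis. These conditions come from NaOH-treated mouse pancreas and need piloting for gut and detergents:

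- Cannulate the fresh segment and thread a smooth nylon filament through the lumen, securing the ends at natural length.
- Agitate for 5 minutes at room temperature in freshly made 5 mM EDC in 0.1 M MES, pH 4.7. Avoid Tris and EDTA, which compete in the reaction.
- Rinse thoroughly, extract as before, and withdraw the filament last.

If that fails and you only need structure, infiltrate fresh segments overnight at 4°C with 4% acrylamide, 0.05 to 0.1% bisacrylamide and 0.25% VA-044 in PBS. Omit formaldehyde, which would anchor cellular proteins. Acrylamide is neurotoxic, so use gloves and a hood. Degas, polymerize at 37°C for about three hours, trim the excess gel, and extract two to three times longer. Cells cannot remodel this permanent gel.

For reseeding, other options are filling and surrounding the segment with 1 to 2% low-melting agarose, or keeping it on fine tubing through extraction and seeding. Both hold the lumen open, although the wall will still thin. If you need an unmodified, self-supporting tube, use older tissue.

Compare neighboring segments with and without EDC, photographing each after every step. An open lumen with compressed layers means more support is needed within the wall itself. Check laminin continuity and residual nuclei, actin and E-cadherin in whole mounts or vibratome sections, since paraffin processing adds its own shrinkage. Excess crosslinking could trap cell-surface proteins, so choose the mildest treatment that holds the shape. Segments that have already collapsed are unlikely to recover.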